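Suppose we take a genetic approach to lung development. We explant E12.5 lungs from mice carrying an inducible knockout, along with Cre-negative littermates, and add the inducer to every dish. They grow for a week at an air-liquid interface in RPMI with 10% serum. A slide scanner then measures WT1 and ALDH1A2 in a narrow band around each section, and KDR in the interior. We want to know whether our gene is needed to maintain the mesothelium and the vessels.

Ask first what the Cre-negative lungs will look like. You are probably picturing the neat outline seen in an embryo. Yet a week in these conditions can leave WT1, ALDH1A2 and KDR unfaithful with the gene fully intact. The scanner will still return numbers, but those numbers may not measure the tissues you named. Here is how to proceed.

First, and most importantly, examine every marker in Cre-negative explants of the final culture age. Begin by expecting no dependable mesothelial outline anywhere, even where the tissue met the air. Having two mesothelial markers gives no protection, because both can fail.

Second, put uncultured E14.5 sections through the same staining run. When these stain properly and your control explants do not, you have reason to blame culture.

Third, give the scanner only those markers that find the right structures across independent controls. Try EMCN for the vessels, since it can reveal endothelium when KDR is unreliable. ACTA2 and TAGLN in smooth muscle, and POSTN in fibroblast matrix, also tend to look as they do in vivo.

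Fourth, tell whoever reviews the scans that an absent, broken or displaced rim does not establish a knockout phenotype or a bad dissection. Unless the controls validate it, switch off the band measurement and write “not assessable” for mesothelium.

Fifth, if mesothelium is your central question, change the design. You could induce deletion in the embryo and fix the lungs directly, test shorter cultures with a time course from explantation, or validate an independent lineage label.

Sixth, feed blinded controls through the finished analysis. If it calls them abnormal, rewrite the rule or abandon the marker.

Bear in mind that the evidence here is slender and qualitative. We do not know when the patterns change, why they change, or whether mesothelial cells are lost. A different medium or duration needs its own check.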